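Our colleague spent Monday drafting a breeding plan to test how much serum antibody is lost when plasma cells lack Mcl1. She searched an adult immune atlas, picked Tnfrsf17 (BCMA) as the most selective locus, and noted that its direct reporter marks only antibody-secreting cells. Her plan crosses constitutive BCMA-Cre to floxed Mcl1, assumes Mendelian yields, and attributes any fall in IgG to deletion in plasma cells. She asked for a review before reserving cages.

This plan could mistake a body-wide deletion for a plasma-cell knockout. Because embryos need Mcl1, the intended animals might never be born.

Tnfrsf17 switches on briefly in 4- to 8-cell embryos, which is the likely reason that constitutive BCMA-Cre marks the whole animal. The direct reporter gave false reassurance because fluorescent protein fades, while an excised allele passes to every descendant cell.

The revision should begin with embryo transcriptomes for each candidate driver, read separately from the oocyte through every cleavage stage, the morula, the blastocyst, implantation and early post-implantation. Constitutive Blimp1-Cre is not a suitable substitute. A better candidate is CreERT2 induced in adults, validated with uninduced controls.

Before reserving cohort cages, she should breed one reporter litter and compare blood and non-lymphoid organs between carriers and Cre-negative siblings. She should also test Mcl1 excision by PCR in plasma cells, T cells and liver. The ubiquitous labeling is known from a single line and a sensitive reporter, and her floxed allele may recombine less readily.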